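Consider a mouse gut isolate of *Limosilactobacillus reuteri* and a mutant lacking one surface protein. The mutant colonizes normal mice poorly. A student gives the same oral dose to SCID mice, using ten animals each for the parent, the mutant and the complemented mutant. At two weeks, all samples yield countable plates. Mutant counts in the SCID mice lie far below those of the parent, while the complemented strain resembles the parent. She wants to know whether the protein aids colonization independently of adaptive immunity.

A dose carried over from normal mice can mislead when the strains come out equal in the immunodeficient host. A permissive animal may let a poor colonizer catch up, so equality calls for lower doses before any conclusion is drawn. Here, however, the usual dose already separates the strains in SCID mice. The defect is in plain view, and a dose series is unnecessary for showing that it persists.

Analyze the counts as they stand. Convert each to log10, subtract the mutant mean from the parent mean, and report this gap with its confidence interval. Compare the complemented strain with the other two in the same way, since restored colonization ties the defect to the missing gene.

The student can conclude that the protein contributes something that does not depend on adaptive immunity, perhaps attachment or tolerance of innate defenses. It may also help against adaptive responses. Measuring that contribution is a separate question, answered by running both hosts at the same doses and testing the strain-by-host interaction.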